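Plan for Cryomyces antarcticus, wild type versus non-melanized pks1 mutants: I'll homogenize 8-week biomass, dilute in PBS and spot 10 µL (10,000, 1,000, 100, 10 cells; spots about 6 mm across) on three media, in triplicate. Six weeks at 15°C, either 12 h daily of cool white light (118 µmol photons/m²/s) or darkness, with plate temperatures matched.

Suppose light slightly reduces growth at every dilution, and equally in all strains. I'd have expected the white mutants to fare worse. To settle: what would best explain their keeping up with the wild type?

Could crowding shade the mutants? Taking cells as roughly 10 µm across, even 10,000 cover only about 3% of a 28 mm² spot, and the 10-cell spots start fully exposed. Colonies thicken later, but must first grow from exposed cells, and the effect is identical at every dilution. Shading doesn't explain it.

The light is mild, roughly 6% of full sunlight with almost no UV, so a pigment screen has little damage to prevent. The wild type is slowed just as much despite its melanin.

Best explanation: melanin adds no measurable protection under this visible light, and the defences all strains share, such as antioxidant and repair systems, largely suffice.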